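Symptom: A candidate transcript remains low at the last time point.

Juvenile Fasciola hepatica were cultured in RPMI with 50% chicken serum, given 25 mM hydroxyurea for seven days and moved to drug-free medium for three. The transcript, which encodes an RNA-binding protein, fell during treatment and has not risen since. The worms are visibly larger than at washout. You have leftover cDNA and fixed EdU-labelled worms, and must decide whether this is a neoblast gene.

Likely cause: Proliferation has not restarted. After this regimen, body area can increase by about a fifth while EdU-positive nuclei remain near a seventh of untreated numbers. A neoblast transcript is therefore expected to stay low, and demanding a rebound could eliminate a good candidate.

Action: Count labelled nuclei in the fixed worms, comparing only groups with matching EdU schedules. Run nanos and argonaute on the leftover cDNA. Divide each day 7 and day 10 value by the untreated value for the same day. Keep the candidate if it falls with the markers and stays low while they and EdU stay low. Judge the size of its fall against the markers, since mRNA need not scale with nuclear counts. Confirm specificity by in situ co-localisation.

Caution: Evidence for this lack of recovery is narrow, and the transcript response is inferred from cell counts. Check current proliferation with a final 24-hour EdU pulse in separate worms. Only if labelling has returned should a missing rebound count against the gene.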